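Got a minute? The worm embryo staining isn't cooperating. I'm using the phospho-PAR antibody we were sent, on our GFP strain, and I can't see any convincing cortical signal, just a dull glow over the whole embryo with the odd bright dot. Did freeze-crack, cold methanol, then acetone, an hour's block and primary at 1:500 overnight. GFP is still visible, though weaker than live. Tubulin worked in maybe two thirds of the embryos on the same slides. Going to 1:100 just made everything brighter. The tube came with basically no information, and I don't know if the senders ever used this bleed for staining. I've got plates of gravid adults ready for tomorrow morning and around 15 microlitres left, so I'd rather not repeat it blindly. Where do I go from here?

I'd suspect the antibody first, since more of it only raised the background, and it may be crude serum that has never worked for staining. Email the senders today to ask about the phosphosite, bleed, purification and fixation, and whether they have purified antibody or peptides.

Tonight, check your existing slides, scoring only tubulin-positive one- and two-cell embryos, since the others probably didn't crack. If the GFP marks your PAR protein and is still cortical, the protein survived fixation.

Tomorrow needs only about 2 µl:

- Compare methanol alone, 15 minutes at minus 20°C, with your methanol and acetone method. Freeze promptly, never let embryos dry, and wash in TBS with Tween and phosphatase inhibitors.
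- Try 1:500 and 1:2,000, spinning the diluted antibody for 10 minutes at full speed to remove aggregates. Detect in far red, where autofluorescence is low.
- Include a no-primary slide to see whether the glow comes from the serum.
- Co-stain with anti-GFP from another species, or total PAR antibody, and measure cortex and cytoplasm separately. Phosphorylation drives some PAR proteins off the cortex, so a good antibody could leave the bright cortical pool unstained and give only faint cytoplasmic signal.

Pattern or not, check whether the signal drops after RNAi of that PAR gene. If an aspartate mimic strain exists, it may serve as a positive control, since phosphatases can't erase that epitope. Many phospho antibodies ignore mimics, so check on a blot first. If the glow is unchanged by RNAi that clears the protein, stop staining and save the rest for a Western blot.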